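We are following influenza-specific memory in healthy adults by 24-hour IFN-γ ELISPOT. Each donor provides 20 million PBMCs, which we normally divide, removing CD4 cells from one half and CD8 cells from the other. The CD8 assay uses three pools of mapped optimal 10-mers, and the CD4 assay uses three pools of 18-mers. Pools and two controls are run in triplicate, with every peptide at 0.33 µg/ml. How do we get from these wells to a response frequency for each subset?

A spot forms when a T cell recognizes presented peptide and secretes enough IFN-γ to be seen. For a well derived from n starting PBMCs, the expected count is

S = n × f × p + b,

where f is the frequency of specific cells, p is the fraction of them successfully triggered, and b is background. A sound design must supply enough cells and keep p high in both assays.

When both subsets receive 18-mers, a shared dose lowers p for one of them. CD8 cells need around 3.3 µg/ml, while limited evidence favors a tenth of that for CD4 cells. Here, however, the CD8 peptides are optimal 10-mers. They fit HLA class I without trimming and generally remain active at low concentrations, so 0.33 µg/ml suits both assays.

Now consider n. With scarce blood, plating CD8 cells on their selection beads and using the unbound cells for CD4 doubles the available wells. Your assays each need 15 wells, and each half of the sample supplies 20. The usual procedure therefore stands.

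1. Divide the PBMCs into two portions of 10 million.
2. Deplete CD4 cells from one and CD8 cells from the other, and discard the beads. Check depletion by flow cytometry if available.
3. Resuspend each remaining fraction in 2 ml of medium and plate 100 µl per well, making n equal to 500,000.
4. Add pools at 0.33 µg/ml per peptide, alongside matched DMSO and positive controls.
5. Incubate for 24 hours, develop the plate, and count the spots.
6. Take S as the mean of the peptide wells and b as the mean of that fraction's DMSO wells.

Rearranging gives f × p = (S − b)/500,000. Report S − b as the detectable response per 500,000 starting PBMCs.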